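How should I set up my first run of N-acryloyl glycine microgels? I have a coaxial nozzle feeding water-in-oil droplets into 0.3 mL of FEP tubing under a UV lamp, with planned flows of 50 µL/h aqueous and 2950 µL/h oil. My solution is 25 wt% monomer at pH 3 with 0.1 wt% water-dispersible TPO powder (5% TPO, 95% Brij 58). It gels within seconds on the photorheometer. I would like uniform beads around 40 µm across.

Your initiator powder is 95% surfactant, and a film test cannot show what that does at a nozzle. Brij 58 lowers the interfacial tension, pushing steady dripping toward jetting. At 0.1 wt% powder, you risk small beads of widely varying size.

Cut the powder a hundredfold, to 0.001 wt%. Disperse 10 mg in 10 g of water and use 10 mg of that stock per gram of aqueous phase. Better still, screen downward in tenfold steps on your rheometer and take the lowest loading that gels reliably.

Secure the cure by keeping the monomer at 25 wt% and lengthening the coil. Residence time is illuminated volume divided by total flow, so you currently have six minutes. Use 1.0 mL to get 20 minutes, and make sure that is at least ten times the new film gel time.

The surfactant explanation is inferred and the exact threshold is unknown, so measure about 100 beads in oil, aiming for a diameter coefficient of variation below 10%. Check conversion by FTIR. If you see debris or turbidity, extend the exposure before adding powder.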